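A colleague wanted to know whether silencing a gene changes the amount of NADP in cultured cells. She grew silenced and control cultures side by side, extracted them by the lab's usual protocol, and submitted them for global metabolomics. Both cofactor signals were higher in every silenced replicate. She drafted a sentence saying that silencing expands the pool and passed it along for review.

That sentence could announce a rise where the cells had a fall. NADP+ and NADPH survive routine extraction poorly, and silencing may shift their losses in every replicate alike. How commonly this misleads is unclear. She should look for contradictions among precursors and pentose phosphate intermediates, then grow fresh cultures regardless. These need brief extraction in cold acidic solvent, prompt neutralization and same-day targeted LC-MS, with each form calibrated separately. Once spikes show comparable recovery in both groups, she can report the direction from the summed moles per unit protein.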